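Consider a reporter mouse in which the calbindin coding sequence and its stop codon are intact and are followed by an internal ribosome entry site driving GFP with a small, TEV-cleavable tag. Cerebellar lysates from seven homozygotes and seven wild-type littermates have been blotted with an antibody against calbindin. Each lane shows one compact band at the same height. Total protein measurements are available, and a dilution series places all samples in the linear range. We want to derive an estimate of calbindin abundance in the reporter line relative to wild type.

The stop codon and internal ribosome entry site mean that tagged GFP is translated as a separate protein. Calbindin itself carries nothing extra, and that determines which terms cancel below.

Start with how a band arises. In the linear range, its background-subtracted signal is S = k × L × A, where L is the total protein loaded, A is calbindin per unit of total protein, and k is the signal recovered per unit of calbindin after electrophoresis, transfer and probing.

Dividing by loading gives y = S / L = k × A. The ratio of genotype means is therefore:

R = (k in knock-in / k in wild type) × (mean A in knock-in / mean A in wild type).

Thus R measures relative abundance only when the two values of k agree. They may differ when the measured protein is tagged in one genotype, because even a small tag can smear its band and mimic a significant loss. Adding animals cannot remove that factor. With a cleavable fusion, one would run both genotypes with and without protease and take R from the cleaved samples.

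Here both genotypes make the same calbindin polypeptide, consistent with their matching compact bands. TEV would have nothing to remove from it. The k terms cancel, and the existing blot can be analyzed in the ordinary way:

1. Measure each calbindin band and subtract local background.
2. Divide by that lane's total protein signal.
3. Average any repeated lanes to obtain one value per mouse.
4. Calculate R as the knock-in mean divided by the wild-type mean.
5. Obtain a confidence interval across mice, for example by Fieller's method.

An interval wholly below one supports reduced calbindin, which is possible because an insertion can affect the transcript. A narrow interval around one supports near-normal abundance, while a wide one leaves the question open.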